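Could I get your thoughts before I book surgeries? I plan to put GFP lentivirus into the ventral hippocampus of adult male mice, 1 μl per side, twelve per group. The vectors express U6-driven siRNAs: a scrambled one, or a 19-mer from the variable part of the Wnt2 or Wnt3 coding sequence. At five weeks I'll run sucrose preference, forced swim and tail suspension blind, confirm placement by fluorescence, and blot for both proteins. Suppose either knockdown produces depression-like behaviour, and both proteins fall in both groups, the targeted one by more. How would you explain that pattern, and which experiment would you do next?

The fall in the untargeted protein could be biology or a reagent problem, so I would first ask whether each siRNA silences both genes. Efficient cleavage needs a close match, and Wnt2 and Wnt3 belong to different subfamilies, with your 19-mers taken from where they diverge. A chance seed match in a 3′ UTR could cause modest repression, but your pattern would need that accident in both directions. That is unlikely, and aligning the guides against both full transcripts will largely dispose of it.

Antibody cross-reactivity could also make one protein's loss appear on both blots, since they run at similar sizes. However, both antibodies would have to draw a substantial share of their signal from the wrong Wnt, which is improbable if they recognise divergent regions.

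Sustained U6-driven expression can injure neurons, lowering both proteins and altering behaviour. Your scrambled vector covers the general burden at matched titre, so both targeting sequences would have to be selectively toxic. Damage alone also wouldn't explain why the targeted protein always falls further. A NeuN stain on your placement sections would reveal substantial cell loss.

I would therefore book the surgeries and read that pattern as two specific knockdowns, each followed by a secondary fall in the other Wnt. The likeliest explanation is that both support a shared signalling or activity state that sustains their expression, perhaps through β-catenin or CREB. Because both fall, you couldn't yet say that each is independently required for normal behaviour. Next I would do a cross-rescue, giving each knockdown siRNA-resistant Wnt2, siRNA-resistant Wnt3 or empty vector, then measuring behaviour, active β-catenin and the endogenous partner. Restoring the targeted Wnt should recover all three. If the other Wnt also rescues behaviour at near-normal levels, that points to a shared function or to its loss mediating the effect.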